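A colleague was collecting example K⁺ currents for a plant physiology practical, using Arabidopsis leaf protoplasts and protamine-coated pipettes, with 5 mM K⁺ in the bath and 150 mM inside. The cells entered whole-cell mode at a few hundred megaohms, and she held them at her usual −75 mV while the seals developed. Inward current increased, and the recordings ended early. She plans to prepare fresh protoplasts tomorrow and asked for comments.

Change the holding potential first. Arabidopsis leaf protoplasts that open before gigasealing often respond to sustained negative voltage with just this rising inward current, so a fresh batch may fail too. Set the command to 0 mV before contact and let the current subside and steady, usually within ten minutes. Check resistance with small steps, then rest at 0 mV for 20–30 seconds between brief pulses. K⁺ channels will stay open, but keeping the cell comes first. Support for this is limited to one laboratory's experience, so note whether recordings last longer.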